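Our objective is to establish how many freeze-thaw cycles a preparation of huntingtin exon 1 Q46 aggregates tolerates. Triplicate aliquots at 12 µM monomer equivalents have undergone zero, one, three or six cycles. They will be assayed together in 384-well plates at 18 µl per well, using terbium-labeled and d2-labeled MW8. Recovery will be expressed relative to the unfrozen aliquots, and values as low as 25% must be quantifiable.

Unfrozen material will be assayed at a provisional 600 nM final, with all other aliquots diluted identically. At 25% recovery this leaves 150 nM, almost four times the approximate 40 nM detection limit of MW8/MW8 TR-FRET. A precautionary dilution to low nanomolar levels is ruled out because it would probably make every group indistinguishable from blank. The picomolar limits associated with this pair apply to washed electrochemiluminescence assays.

Resuspended aliquots will be diluted tenfold in albumin and Tween-20 buffer, and 9 µl will be added to 9 µl antibody mix. The mix will supply 3 ng donor and 30 ng acceptor, three times the amounts for a 6 µl well. Plates will be read at 665 and 615 nm after one hour at room temperature.

Since the expected range of about two log units is not widely verified, we will first titrate twofold from 3 µM to about 20 nM. The blank mean plus three standard deviations will define our limit. Recovery will be calculated from blank-subtracted ratios only within the proportional region.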